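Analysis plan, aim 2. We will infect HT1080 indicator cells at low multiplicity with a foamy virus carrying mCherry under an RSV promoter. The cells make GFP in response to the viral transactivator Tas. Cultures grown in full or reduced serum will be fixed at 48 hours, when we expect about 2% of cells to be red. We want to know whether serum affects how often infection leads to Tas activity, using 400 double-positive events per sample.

We will assume that only a tenth of red cells turn green, because the RSV promoter also marks silent or defective genomes. Acquisition will follow N = k/(f × p), where k is the event target, f the red fraction and p the green share of red cells. This gives 400/(0.02 × 0.1), or 200,000 cells. Assuming half turn green would leave us fivefold short. Because evidence for the starting value is narrow, a pilot will set f and p for each serum condition. We will report red titer and p, since inhibition may mainly lower p.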